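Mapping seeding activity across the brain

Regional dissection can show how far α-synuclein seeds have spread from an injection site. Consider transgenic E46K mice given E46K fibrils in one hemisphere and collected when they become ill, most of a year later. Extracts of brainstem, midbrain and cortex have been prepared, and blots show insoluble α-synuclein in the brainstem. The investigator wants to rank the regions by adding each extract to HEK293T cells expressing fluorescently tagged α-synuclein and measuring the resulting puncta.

The appropriate reporter is full-length E46K,A53T α-synuclein–YFP. One that simply matches the E46K seed may score every region as empty. A plausible but unproven reason is that slowly growing aggregates cannot keep up with daily cell division. On this view, E46K provides a compatible fold and A53T provides the necessary speed. Before ranking regions, confirm that the blot-positive brainstem gives a signal. Read total aggregate fluorescence per cell at about four days, and compare it with the same reporter exposed to tissue from control-inoculated mice.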